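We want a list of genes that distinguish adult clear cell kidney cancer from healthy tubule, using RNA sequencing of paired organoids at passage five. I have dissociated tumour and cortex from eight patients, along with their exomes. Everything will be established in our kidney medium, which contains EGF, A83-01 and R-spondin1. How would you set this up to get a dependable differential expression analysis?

First secure the tumour cultures, or you may compare normal kidney with itself. A83-01 and R-spondin1 encourage stray tubular cells, and the cancers generally need neither. Derive tumours without them, retaining EGF even when VHL loss suggests it is dispensable.

Exomes cannot settle these requirements. Withdraw each supplement from both tissues in parallel, compare two-week counts with their own fully supplemented controls, and choose omissions that hurt only cortex. Purity is not guaranteed, so verify parental mutations and 3p loss. Then give both groups the same medium briefly before harvesting, to limit medium-driven expression differences.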